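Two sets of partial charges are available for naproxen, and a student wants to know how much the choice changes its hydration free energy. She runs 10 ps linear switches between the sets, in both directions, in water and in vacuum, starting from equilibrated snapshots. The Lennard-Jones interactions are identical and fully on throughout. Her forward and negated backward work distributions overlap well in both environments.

**1. What would a hasty verdict get wrong?**

It would reject these runs merely because the molecule is large and the switches are fast. That combination causes trouble when a cavity must form, since water lingers inside the growing solute and leaves irreversibly. Enveloping distribution sampling, with soft-core interactions, negative s and an offset moving between the end-state mean energy differences, then helps by opening the cavity earlier.

**2. Which fact decides this case?**

The Lennard-Jones interactions never change, so naproxen excludes water from start to finish. The solvent mainly has to reorient around the new charges. A purely electrostatic change offers little to gain from that feedback, and linear coupling is appropriate.

**3. How should she obtain her answer?**

She should apply the Bennett acceptance ratio to her existing work values in each environment. The change in hydration free energy is ΔG_water − ΔG_vacuum, with both taken from the first charge set to the second. Bootstrapping independent switches gives the uncertainty. With good overlap, she has no reason to lengthen the runs.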